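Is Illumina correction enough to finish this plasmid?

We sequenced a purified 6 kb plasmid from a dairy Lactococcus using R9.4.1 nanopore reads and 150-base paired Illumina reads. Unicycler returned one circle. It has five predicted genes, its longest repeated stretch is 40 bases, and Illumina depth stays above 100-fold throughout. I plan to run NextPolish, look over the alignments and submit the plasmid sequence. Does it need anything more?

Go ahead with NextPolish, inspect the alignments and submit it.

An extra stage is worthwhile when a hybrid assembly contains errors that short reads cannot reach. In a bacterial chromosome, these probably lie largely in long repeats, such as ribosomal operons and insertion sequences. With R9.4.1 data, you would then run medaka before NextPolish, accepting a temporary flood of homopolymer indels so that the long reads could repair those sites.

Your longest repeat is only 40 bases. A 150-base read spans it with unique sequence on both sides, and you have ample depth everywhere. The Illumina data can therefore settle every part of this plasmid. Medaka would have no hidden region to rescue and could introduce errors that you would then need to remove.

Run one NextPolish round and map the short reads back to the result. Check for consistent mismatches, indels or clipped reads, including across the point where the circle was opened. If the reads agree with the consensus all the way around, the sequence is ready.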